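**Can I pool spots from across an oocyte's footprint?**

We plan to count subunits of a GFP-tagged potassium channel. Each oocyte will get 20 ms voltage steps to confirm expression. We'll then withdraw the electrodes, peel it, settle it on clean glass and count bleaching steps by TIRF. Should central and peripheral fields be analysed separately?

**Best answer**

Voltage steps and a membrane lying against glass do raise a question about position. Charge travels slowly along a thin fluid gap, so the middle of a contact lags behind its rim. When people image during steps, this makes responses look sluggish, and they need a hydrated polyethylenimine cushion under the cell.

That error requires a voltage change to be delivered to the apposed membrane. Your steps finish before the oocyte meets the coverslip, and your counts involve no commanded voltage. Use clean glass without a cushion, apply your usual spot criteria, and pool central and peripheral fields within each oocyte.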